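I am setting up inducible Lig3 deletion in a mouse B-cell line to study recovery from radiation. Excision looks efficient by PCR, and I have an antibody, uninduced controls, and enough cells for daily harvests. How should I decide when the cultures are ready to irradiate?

Follow ligation directly. In chicken DT40 cells, activity collapses within two to three days of deletion while the western band remains, so blots can make you wait too long.

Measure apoptosis and plasmid joining by whole-cell extracts daily, calibrating with diluted controls. Irradiate after joining reaches its minimum but before death rises, even if a band survives. In DT40 this assay predominantly detects LIG3, though LIG1 and LIG4 sustain cellular repair. Evidence elsewhere is inconsistent, so establish your own timing and test specificity with ligase-deficient mouse extracts.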